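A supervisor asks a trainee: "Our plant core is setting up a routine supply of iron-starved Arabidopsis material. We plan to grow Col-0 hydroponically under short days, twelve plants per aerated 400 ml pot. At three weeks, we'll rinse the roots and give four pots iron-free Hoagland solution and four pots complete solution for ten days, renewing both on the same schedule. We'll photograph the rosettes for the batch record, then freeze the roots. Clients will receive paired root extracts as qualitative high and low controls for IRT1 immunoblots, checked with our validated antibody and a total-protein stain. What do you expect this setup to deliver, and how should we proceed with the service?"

The blot will register IRT1 protein in root extracts, and clients need only a clear difference between a high and a low sample. Iron deficiency induces IRT1 within a few days, so after ten days I expect a strong band from starved roots, along with yellowing young leaves, and a faint or absent band from supplied roots.

Could the supplied plants become deficient too, with twelve sharing 400 ml? Assuming a typical 25 to 50 µM chelated iron, each fill holds roughly 550 to 1,100 µg. If I generously allow half a gram of dry tissue per pot for these young short-day plants, at 100 to 200 µg of iron per gram, their lifetime requirement is 50 to 100 µg. One fill covers that several times over, and the solution is renewed. Aeration and matched renewal also make hypoxia or exhaustion of another nutrient unlikely to erase the contrast.

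Could the starved roots fail to give a band? Rinsing leaves some iron in the cell walls, and the salts contribute traces, but ten days of growth should outrun those reserves. Plants established for three weeks should also still have living, responsive roots at harvest. Zinc and manganese can promote IRT1 turnover when in excess, but ordinary Hoagland levels are compatible with strong accumulation.

That leaves a band that isn't IRT1, or a low lane that is merely underloaded or degraded. The validated antibody addresses identity, and the total-protein stain shows loading and gross degradation. Poor recovery of this membrane protein would show up as a weak high control on our own blot before anything shipped. Pot variation and secondary effects of chlorosis would matter in a quantitative physiology study, but they don't undermine a qualitative pair checked directly for the property we promise.

I see little risk of supplying misleading controls, so I would start the service as planned.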